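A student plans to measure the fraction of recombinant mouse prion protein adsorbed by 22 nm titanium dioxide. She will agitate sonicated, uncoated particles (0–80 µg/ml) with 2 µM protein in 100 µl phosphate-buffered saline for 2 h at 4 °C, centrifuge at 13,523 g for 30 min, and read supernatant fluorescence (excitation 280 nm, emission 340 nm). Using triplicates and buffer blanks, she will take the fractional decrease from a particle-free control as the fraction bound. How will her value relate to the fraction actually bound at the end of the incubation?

The comparison works if the only important difference between sample and control supernatants is the protein carried down on the particles. The first other candidate is leftover titanium dioxide, which absorbs strongly at 280 nm and could dim the fluorescence. Neither buffer blanks nor the particle-free control would correct for that, so it would look like binding. However, an appreciable share of the particles would have to survive the spin. With a density near 4 g/ml, even an isolated 22 nm particle should travel roughly a centimetre in 30 minutes at this force in cold buffer, and 100 µl is only several millimetres deep. A protein coat slows it, but uncoated titanium dioxide agglomerates readily in PBS, and those clusters sediment much faster. Little should remain, and any protein on the stragglers would count as free, partly offsetting the dimming.

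The second candidate is protein lost to the tube wall, which cancels only if sample and control lose similar amounts. Each tube holds about 4.6 µg of protein, of which the wetted plastic might take roughly a few tenths of a microgram. Wall losses could diverge if the particles stripped the solution nearly bare, but the top dose offers only about 6 cm² of surface, enough for roughly 1–2 µg as a monolayer. Plenty of protein should therefore remain to coat the walls similarly in both tubes. The slightly reduced control signal would inflate her result by perhaps a twentieth to a tenth of its value.

Her fractional decrease should be a good estimate of the fraction bound at the end of the incubation, rising with particle dose. Pelleting leaves the free protein concentration essentially unchanged, and there is no wash to pull bound protein off. She can proceed as planned, keeping the spin at 4 °C and drawing the supernatant without disturbing the pellet.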